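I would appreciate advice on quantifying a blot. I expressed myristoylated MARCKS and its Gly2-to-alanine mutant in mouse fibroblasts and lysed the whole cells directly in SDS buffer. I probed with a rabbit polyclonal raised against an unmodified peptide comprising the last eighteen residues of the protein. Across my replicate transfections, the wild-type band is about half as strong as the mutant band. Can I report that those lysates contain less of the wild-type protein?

Yes, provided the routine quantification checks hold. Myristoylation can hide a protein from a serum raised against an unmodified peptide near the N-terminus, where the fatty acid sits beside the epitope. Your serum recognizes the C-terminus, hundreds of residues away on a denatured chain. It should detect both forms equally, so you can read band intensity as abundance without making special standards.

Run a short dilution series to confirm that both bands fall within the linear range, and use unsaturated images. Subtract local background and normalize each band to the total-protein stain for its lane. Include an empty-vector lane to account for the fibroblasts' own MARCKS. Then calculate the wild-type-to-mutant ratio for each independent transfection, and report the individual ratios with their average and spread.

If the difference remains, state that the lysates contain less wild-type protein. Before attributing that to synthesis or stability, check that the two plasmids transfect with similar efficiency, as you would for any pair of constructs.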